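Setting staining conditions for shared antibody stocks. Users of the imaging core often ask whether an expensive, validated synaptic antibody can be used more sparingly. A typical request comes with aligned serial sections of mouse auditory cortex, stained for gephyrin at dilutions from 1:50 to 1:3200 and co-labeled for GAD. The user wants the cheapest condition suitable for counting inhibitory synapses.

1. Express pixels as z-scores within each image channel, then apply the standard normal cumulative distribution. Fixed intensity cutoffs can discard dim labeling.
2. Take the product of these probabilities over 0.2 × 0.2 µm, requiring two consecutive 70 nm sections, to exclude tiny artifacts.
3. Combine gephyrin with GAD within 0.6 µm, because they occupy opposite sides of the synapse. Inspect detections at 0.9, then freeze the cutoff.
4. Approve the cheapest condition that maintains synapses per µm³. This is the deciding measurement, since roughly hundredfold dilution can leave only a half to an eighth of detections. Values far above 0.15 per µm³ suggest nonspecific binding.
5. Calculate synapses per gephyrin punctum, but never approve a dilution merely because this fraction holds. Users expect weak stains to dissolve into background, whereas synaptic and nonsynaptic spots generally dwindle in step. That stability makes fraction useful for comparing suppliers' antibodies.
6. Show the user both measures against dilution. Support for this pattern is limited and comes mostly from glutamate receptor antibodies, so gephyrin needs checking.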